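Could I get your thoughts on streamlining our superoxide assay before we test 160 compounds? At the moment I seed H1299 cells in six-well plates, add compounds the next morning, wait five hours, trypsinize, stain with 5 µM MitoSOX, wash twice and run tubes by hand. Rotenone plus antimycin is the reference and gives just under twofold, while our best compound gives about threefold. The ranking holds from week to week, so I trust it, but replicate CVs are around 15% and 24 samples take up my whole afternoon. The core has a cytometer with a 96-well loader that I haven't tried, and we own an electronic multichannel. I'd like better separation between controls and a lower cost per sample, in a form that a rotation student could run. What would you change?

I'd move to 96-well plates and try antimycin alone as the reference, since rotenone cuts the electron supply that antimycin needs to generate superoxide.

- Seed about 10,000 cells per well, and pilot 1, 2.5 and 5 µM MitoSOX against 1 and 10 µM antimycin. Less dye costs less and often separates better.
- Glucose can mask the response to rotenone plus antimycin in glycolytic cells. This varies between labs, so compare that pair and vehicle with and without glucose, checking viability. Keep compounds and matched controls in your usual medium to preserve the ranking.
- After treatment, stain attached cells in 50 µL for 20 minutes at 37°C. Wash once, detach with 30 µL trypsin and add 120 µL buffer containing serum and DAPI, with no spins.
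- Use the loader with mixing, spreading controls throughout to reveal drift.

Your 160 compounds fit on two plates with 16 controls each. First confirm your existing ranking, aiming for Z′ near 0.5, then screen on two separate days. Recheck hits without dye to exclude fluorescent compounds.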